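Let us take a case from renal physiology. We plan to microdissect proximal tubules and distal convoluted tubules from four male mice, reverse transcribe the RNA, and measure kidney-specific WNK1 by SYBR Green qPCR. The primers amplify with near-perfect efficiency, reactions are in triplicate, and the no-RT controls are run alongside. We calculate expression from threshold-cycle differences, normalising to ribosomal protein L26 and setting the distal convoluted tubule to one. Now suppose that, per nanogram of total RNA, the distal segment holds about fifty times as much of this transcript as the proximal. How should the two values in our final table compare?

We should see 1 for the distal convoluted tubule and about 0.02 for the proximal tubule. With near-perfect doubling, a fiftyfold difference puts the proximal signal about 5.6 cycles later after normalisation. We might ask whether L26 is equally abundant in both segments, since our table expresses the transcript relative to it. However, ribosomal protein transcripts broadly track total RNA, so we expect any difference to be modest beside fiftyfold. Normalising also corrects for the unequal amounts of tissue we collect. Our table should therefore show the distal value roughly fifty times the proximal, with some scatter among the four mice.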